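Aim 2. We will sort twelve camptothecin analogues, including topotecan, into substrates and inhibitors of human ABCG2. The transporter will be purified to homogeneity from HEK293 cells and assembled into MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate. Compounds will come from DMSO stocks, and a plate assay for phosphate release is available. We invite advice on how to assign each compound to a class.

Review. Contaminating ATPases are the usual objection to a phosphate assay, but purification to homogeneity largely answers it.

My concern is that the available assay reports the fuel consumption of a machine that also runs unloaded. Such a reading averages the empty and loaded cycles, so cargo raises it only if the loaded cycle is the faster one. Surroundings that speed up the empty cycle can turn a rise into a fall with no change of cargo.

These nanodiscs give ABCG2 just such a fast empty cycle. An analogue that is carried slowly could lower phosphate release and be listed as an inhibitor, and you might advance the very drug that the pump expels.

Topotecan shows that reconstitution can reverse the sign. It is transported and stimulates hydrolysis in liposomes, yet slows it in these discs, probably by delaying closure of the nucleotide-binding domains. The smaller estrone-3-sulfate stimulates in both, so the high basal rate is no ceiling. Two compounds are too few to make size a guide to your analogues.

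Please run drug-free, analogue, estrone-3-sulfate and known inhibitor conditions on one preparation, starting at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate. Follow with concentration series, confirm each direction in an independent reconstitution, and repeat in proteoliposomes. Assign a class only after measuring ATP-dependent transport of the analogue itself.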